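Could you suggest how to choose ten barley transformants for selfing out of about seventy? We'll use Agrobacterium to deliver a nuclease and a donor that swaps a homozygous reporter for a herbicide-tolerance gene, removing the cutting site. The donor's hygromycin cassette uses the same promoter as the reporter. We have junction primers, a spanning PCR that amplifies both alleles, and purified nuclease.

Your tools report fragment lengths, and your procedure can create more than one thing of the right length. Whenever that happens, the intended product looks commoner than it is. Plant engineers meet this when a booster enzyme raises a native compound that nearly coincides with their product, taxadiene, on a chromatogram, suggesting a gain that isn't there.

In your case, the repeated promoter lets the donor assemble a junction by itself and insert elsewhere. Together with chimerism, this means that the apparent heterozygote, half cut with a perfect junction, will often disappoint in the next generation.

Digest each spanning amplicon beside a starting-line control that cuts completely, and score it as roughly 0, 50, 75 or 100% cleaved. Record every junction, however large. Give your first places to plants with no cleavage and any junction, follow with half-cut plants, and leave mostly cut ones last. This order comes from slender experience in barley, and probably works because both sites are lost where the nuclease acts hard and early. It only improves the odds, so genotype about twelve offspring per plant, looking for junction carriers with nothing but the donor-derived allele at the target.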